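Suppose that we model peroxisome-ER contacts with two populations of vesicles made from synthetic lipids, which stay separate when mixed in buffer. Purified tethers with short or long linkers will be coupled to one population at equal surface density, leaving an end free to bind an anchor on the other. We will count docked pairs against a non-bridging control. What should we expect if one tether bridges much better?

Adding a bridge raises the question of whether the system has bridges of its own, since an existing supply can disguise the value of an extra one. In living cells, contacts made by ACBD5 probably do this, allowing unequal synthetic tethers to look alike until it is depleted.

That requires a native means of attachment, and these vesicles have none. They contain only what we put in, and do not dock unaided. Nor can a linker alter delivery through a cell or move vesicles toward a nucleus, as it can with peroxisomes.

Expect few pairs in the control and, before docking saturates, more with the better tether. Run the comparison as planned, and report each construct's docked fraction across independent preparations.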